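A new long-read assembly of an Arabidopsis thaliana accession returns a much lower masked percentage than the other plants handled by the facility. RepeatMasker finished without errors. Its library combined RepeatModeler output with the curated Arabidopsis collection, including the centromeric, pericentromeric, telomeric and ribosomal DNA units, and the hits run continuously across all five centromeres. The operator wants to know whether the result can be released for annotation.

Rejecting this run as undermasked would mistake a compact genome for a failed search. Large shortfalls do arise when long satellite units are missing from the library, because RepeatMasker's built-in tandem search targets short ones. That situation calls for a separate Tandem Repeats Finder pass. Here the library already contains the species' major array units, and the continuous centromeric hits show that they were found. Release the result as usual: merge the RepeatMasker intervals, report their length over assembly length, and softmask the assembly with them.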